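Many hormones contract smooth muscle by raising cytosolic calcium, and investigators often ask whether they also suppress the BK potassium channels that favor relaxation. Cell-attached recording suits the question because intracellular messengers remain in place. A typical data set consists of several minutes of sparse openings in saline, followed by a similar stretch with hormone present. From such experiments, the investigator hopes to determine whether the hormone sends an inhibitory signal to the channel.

A direct comparison risks a false negative. The hormone's calcium signal favors opening while its inhibitory signal favors closure, and a nearly silent baseline leaves little room for a decrease.

The remedy is to make calcium high before the hormone arrives. In saline containing 1.8 mM calcium, apply the ionophore ionomycin at 1 µM. Once activity is steady, record for three to five minutes, then repeat with hormone plus ionomycin. Lengthen either period if successive segments disagree.

For each period, calculate NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is the total duration. Fractional inhibition equals 1 − NPo(hormone plus ionomycin)/NPo(ionomycin).

Chelating calcium or emptying stores is a poor substitute. Activity stays low, and calcium-dependent mediators such as cytosolic phospholipase A2 may stop working.

Because the supporting evidence is narrow, confirm by imaging that the hormone adds no further calcium. Measure rundown with vehicle, and watch unitary amplitude for voltage shifts. The result establishes inhibition at imposed high calcium and leaves its physiological size open.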